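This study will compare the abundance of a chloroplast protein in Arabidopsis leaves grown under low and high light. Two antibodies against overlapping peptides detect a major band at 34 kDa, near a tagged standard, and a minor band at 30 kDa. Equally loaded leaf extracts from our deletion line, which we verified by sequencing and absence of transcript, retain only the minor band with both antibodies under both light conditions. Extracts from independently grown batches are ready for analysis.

The primary outcome will be the intensity of the 34 kDa band. Further assignment work would be necessary if this choice depended on antibody agreement and proximity to the standard. Overlapping immunogens can yield a common off-target signal, and tags can reduce mobility out of proportion to their mass, so a weaker, lower band is sometimes the real protein. Here the verified deletion line distinguishes the candidates in the relevant tissue, with the antibodies to be used. Routine densitometry will therefore proceed, and the 30 kDa band will be excluded as probably nonspecific.

One antibody will be used throughout, at a sample load shown by serial dilution to give a linear response. Paired low-light and high-light extracts from each batch will share a gel. Background-corrected intensities will be normalised to total lane protein, and saturated lanes will be rerun.

Each growth batch will count as one biological replicate. We will calculate the log ratio of high-light to low-light signal within each batch, then report the back-transformed mean with its 95% confidence interval.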